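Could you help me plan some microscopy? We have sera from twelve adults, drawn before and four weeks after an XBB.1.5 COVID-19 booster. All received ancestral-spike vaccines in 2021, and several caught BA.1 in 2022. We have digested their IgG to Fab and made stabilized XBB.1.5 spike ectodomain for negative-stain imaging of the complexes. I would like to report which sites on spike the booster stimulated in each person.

Make two more proteins before you start: stabilized ancestral and BA.1 spike trimers. A booster can activate memory B cells that bind it weakly, because many receptors engage together. A single Fab has no such help, so a recalled antibody may fall off XBB.1.5 spike during purification while holding firmly to the spike that primed it.

Without rebinding, the surviving fraction is exp(−k_off × t), where k_off is the dissociation rate and t is the time since free Fab was removed. At 0.001 per second, about a sixth remains after half an hour. Adding more Fab beforehand will not stop that decay.

1. Pair both bleeds with each of the three spikes, giving six complexes per donor. Keep the variants separate, since they look alike in stain. The early bleed on the older spikes is essential, because these people already had antibodies to them.
2. Incubate about 500 µg of Fab/Fc digest with 10 µg of spike for 16–20 hours at room temperature.
3. Purify by size exclusion and stain promptly at about 20 µg/mL, with matching delays.
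4. Collect 100,000–400,000 particles per complex. Estimate occupancy from side views and resolve adjacent sites by three-dimensional classification.
5. Compare the bleeds within each spike, then combine every site that appeared or increased. Do not treat counts as titers, since affinity affects them too.
6. Test sites found only on older spikes by competition assays on paired sera. If you can isolate a matching monoclonal, measure its Fab kinetics on old and new spikes. Weaker but real XBB.1.5 binding supports recall. To image that binding, incubate a threefold molar excess of Fab with spike for an hour and omit the column.

Evidence for such misses is thin and comes from influenza, so pilot several donors and keep the spikes that add sites. Describe any unseen site as undetected.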